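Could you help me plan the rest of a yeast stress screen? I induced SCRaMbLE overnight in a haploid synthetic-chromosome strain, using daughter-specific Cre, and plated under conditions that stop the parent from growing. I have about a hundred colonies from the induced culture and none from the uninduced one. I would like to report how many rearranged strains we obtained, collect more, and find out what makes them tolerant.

Call these colonies candidates for now, because more than half may be unrearranged. Your control shows that growth needed the induction treatment, but it cannot reveal background inside the induced culture. Recombination harms many cells, favoring escapers such as mothers and Cre mutants. Why these tolerate stress only after induction is unknown. Evidence on their frequency is narrow, so measure it yourself. Adding a reporter and genotyping matter most, and you can start step 4 today.

1. Build a heritable record of Cre activity. Put URA3 and LEU2, facing each other and lacking start codons, between oppositely oriented wild-type loxP sites, downstream of a single promoter and start codon. Inversion converts Ura+ cells to Leu+. These sites do not recombine with loxPsym.

2. Follow switching and viability over time, and choose an induction that balances them. As loose guides, expect around 1% switching uninduced, 15% at four hours, and 30% after a day, although a synthetic strain may differ.

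3. Select for both traits at once, on leucine-free plates with just enough stress to prevent parental colonies. Expect few survivors, strongly enriched for rearrangements.

4. Genotype randomly chosen isolates, since even Leu+ proves only that Cre acted. Use primers flanking loxPsym sites so that you catch inversions. Sequence some PCR negatives and inspect split reads and coverage. If p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives, your estimate is p + (1 − p)q. Give counts and uncertainty, keeping the old and new collections separate.

5. Establish cause. Backcross to wild type and use PCR tags to find synthetic regions that segregate with tolerance. Look for junctions recurring in independent isolates, and recreate them in the parent. Check nearby expression too, since an inversion can suppress an intact gene by detaching its 3′ untranslated region.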